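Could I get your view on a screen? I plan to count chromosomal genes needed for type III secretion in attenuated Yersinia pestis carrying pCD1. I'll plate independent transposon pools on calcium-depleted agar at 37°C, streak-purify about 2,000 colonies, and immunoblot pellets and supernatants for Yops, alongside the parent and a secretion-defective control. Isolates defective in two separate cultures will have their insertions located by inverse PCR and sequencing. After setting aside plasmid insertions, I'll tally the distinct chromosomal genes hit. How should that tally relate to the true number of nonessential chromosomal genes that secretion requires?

I'd expect the tally to overestimate the true number, possibly by a lot, and it could still miss some real genes.

Think about what grows on those plates. At 37°C without calcium, secreting cells arrest, so you are selecting for anything that disables the system. That includes spontaneous loss of pCD1 and deletions or other mutations within it. Would those be common enough to matter? At a rough frequency of one in ten thousand to one in a thousand cells, they could rival or outnumber insertions in a handful of required chromosomal genes. Even if plasmid insertions dominate, you could pick tens to hundreds of spontaneous mutants.

Nearly all of those will carry an irrelevant chromosomal transposon. They will fail the immunoblot in both cultures because the defect is heritable, and inverse PCR will point to the innocent gene. Setting aside plasmid insertions won't remove them. Worse for your count, real hits keep landing in the same few genes, while almost every passenger adds a new one.

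So I'd treat the tally as a candidate list. Check for pCD1 by PCR at several loci, remembering that this misses small lesions, and prioritise genes hit at different positions in independent pools. Then count a gene only if its disruption reproduces the defect in a fresh parent with intact pCD1 and complementation restores secretion.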